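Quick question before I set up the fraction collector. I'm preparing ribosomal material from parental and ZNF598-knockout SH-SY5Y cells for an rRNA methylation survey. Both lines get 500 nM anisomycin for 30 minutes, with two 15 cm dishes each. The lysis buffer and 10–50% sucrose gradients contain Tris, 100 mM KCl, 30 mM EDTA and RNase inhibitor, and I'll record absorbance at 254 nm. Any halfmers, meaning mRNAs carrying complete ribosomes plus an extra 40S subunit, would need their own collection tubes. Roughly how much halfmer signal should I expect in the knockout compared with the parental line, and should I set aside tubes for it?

A halfmer needs a 40S subunit sitting on a message that also carries at least one intact 80S ribosome, so I need to know both how many form and how many survive to the detector. Anisomycin at 500 nM should slow some ribosomes without freezing them all, which favours collisions. Losing ZNF598 impairs the splitting of collided ribosomes, so the two lines could plausibly differ in their stalled complexes at the moment of harvest.

The buffer sets a much harder limit, though. Subunit association depends on magnesium, usually supplied at around 5 to 10 mM, and none is listed here. The cells bring perhaps 10 to 20 mM total magnesium in their own small volume, which falls to a few millimolar at most on lysis. Against that, 30 mM EDTA is roughly a tenfold excess or more, and the gradient keeps it there. Free magnesium will be negligible. Ribosomes should come apart within minutes, while the spin takes hours.

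Could anything hold them together? Anisomycin binds the peptidyl transferase centre of the large subunit and cannot replace the magnesium that stabilises the subunit interface. Collided ribosomes rely on that same interface, and there is no crosslinker. RNase inhibitor protects the RNA but does nothing for association. Two dishes should give ample absorbance, but loading more would only enlarge the subunit peaks. Any shoulder on those could not reasonably be called a halfmer.

I therefore expect small and large subunit peaks, running somewhat slower than the usual 40S and 60S because they partly unfold, with the monosome and polysome peaks gone. That does no harm to the survey itself, since methylations are covalent and the 18S and 28S rRNAs will be recovered with their respective subunits.

Expect essentially no halfmer signal in either line, and so no knockout versus parental difference to measure. I am very confident of this, because 30 mM EDTA dissociates the complete ribosomes that halfmers require. Don't set aside tubes for them; collect the small and large subunit peaks for the methylation survey.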